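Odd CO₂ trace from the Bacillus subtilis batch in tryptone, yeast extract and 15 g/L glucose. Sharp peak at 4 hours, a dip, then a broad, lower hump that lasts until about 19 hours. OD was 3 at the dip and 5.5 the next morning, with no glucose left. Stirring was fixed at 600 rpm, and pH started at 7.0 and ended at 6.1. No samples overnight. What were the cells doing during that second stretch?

Most likely they were using the remaining glucose under oxygen limitation. An OD of 3 is only around 1 to 1.5 g/L of biomass, so most of the 15 g/L should still have been there at the dip. That dip probably marks exhaustion of preferred amino acids or another nutrient in the yeast extract, or the point where oxygen ran out.

With stirring fixed, oxygen transfer caps respiration, and B. subtilis diverts glucose into acetoin, 2,3-butanediol, acetate and lactate. That fits the long hump, modest biomass gain and lower pH, with glucose probably running out near 19 hours.

Alternatively, another nutrient, such as magnesium, phosphate or possibly iron, limited growth while glucose consumption continued, since tryptone and yeast extract don't always supply enough minerals. Glucose could also have gone earlier, with the tail coming from reuse of acetate and acetoin, which tends to bring the pH back up. Your morning OD may understate the peak, since these cells lyse readily when starved.

If you kept any final supernatant, run it on the HPLC, because substantial butanediol or lactate would support oxygen limitation. Next time, log dissolved oxygen and pH, and sample for glucose and products at the dip and every two hours for as long as you can. During the hump, raise stirring to 900 rpm. A sustained CO₂ rise points to oxygen, so control it above 30%. If there's only a brief blip and glucose remains, try a pulse of yeast extract, then magnesium, phosphate and trace metals including iron, one at a time, to see which lifts the CO₂ rate.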